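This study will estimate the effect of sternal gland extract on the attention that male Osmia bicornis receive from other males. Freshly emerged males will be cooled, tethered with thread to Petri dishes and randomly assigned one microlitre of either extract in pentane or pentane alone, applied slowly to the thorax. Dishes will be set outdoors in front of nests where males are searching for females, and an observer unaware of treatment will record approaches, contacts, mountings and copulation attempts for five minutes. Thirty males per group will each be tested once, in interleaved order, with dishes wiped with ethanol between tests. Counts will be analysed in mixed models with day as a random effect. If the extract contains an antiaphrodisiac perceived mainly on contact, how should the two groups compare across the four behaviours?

Let's imagine we got a misleading result despite normal-looking controls, and work backwards. With no untreated group, we can't see what pentane itself does. It could leave an odour or redistribute surface hydrocarbons, but one microlitre evaporates within moments, and both groups receive it. To hide the effect, it would have to make males almost unattractive, which is unlikely from a spot on the thorax and would show up as scarce mounting of controls.

Could the tethered males' own secretion mask the extract? It would have to deter suitors almost completely already. Searching males are fairly indiscriminate towards freshly emerged bees, so we should have room to see a decrease, and again the control counts would tell us.

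Now we follow a searching male. He approaches using sight and airborne odour, then touches the target, and only then detects the antiaphrodisiac. We therefore expect similar numbers of approaches and initial contacts in both groups, but fewer mountings and especially fewer copulation attempts on extract-treated males. Repeat contacts might dip slightly, and mounting may fall less if males pounce before sampling. The clearest signature will be a smaller proportion of contacts progressing to mounting and attempted copulation.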